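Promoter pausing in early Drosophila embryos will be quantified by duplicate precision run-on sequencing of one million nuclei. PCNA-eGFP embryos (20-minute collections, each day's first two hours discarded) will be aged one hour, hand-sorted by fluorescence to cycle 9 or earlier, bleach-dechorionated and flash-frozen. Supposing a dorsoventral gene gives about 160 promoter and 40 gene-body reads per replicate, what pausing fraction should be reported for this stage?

The pausing fraction will be reported as about 0.80 for cycle 9 or earlier, calculated as 160 promoter reads out of 200 total. Counting error alone gives a rough 95% interval of 0.74–0.86 per replicate, or 0.76–0.84 pooled. Both replicate values will be shown, with the promoter and gene-body windows stated.

The assignment to this stage depends on excluding older embryos. A cycle 14 embryo has roughly 6,000 nuclei, against a few hundred at most in the intended sample, so even 1% contamination could supply a fifth or more of the nuclei, and more of the transcription. That would be a serious concern if staging relied on timing alone. Here, discarding the first two hours of laying clears most eggs retained by females, and the short collection puts embryos at 60–80 minutes, well before cycle 14. Each embryo is then inspected by fluorescence. The older embryos capable of distorting the result are also the easiest to reject, because their surfaces are covered with PCNA-eGFP nuclei. They are therefore an unlikely source of the signal, and the reads will be attributed to the early embryos.

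The fourfold excess of promoter reads will be interpreted as polymerase that has initiated and accumulated near the start site, with comparatively little released into the gene. The value of 0.80 describes the promoter's share of the engaged polymerase signal on this gene, averaged across the sampled nuclei.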